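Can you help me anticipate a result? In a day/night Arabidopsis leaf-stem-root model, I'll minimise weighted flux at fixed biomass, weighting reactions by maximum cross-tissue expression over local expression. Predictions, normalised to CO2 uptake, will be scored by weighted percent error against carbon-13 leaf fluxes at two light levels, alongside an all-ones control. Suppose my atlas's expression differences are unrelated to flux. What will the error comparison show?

Let's draw the two optimisations side by side. They share stoichiometry, biomass demand and bounds, so they have the same feasible fluxes. The control charges one unit for each unit of flux, while the weighted version charges one or more, depending on local expression. Weights matter only where the network has a choice, such as parallel pathways, compartments or division of work among tissues. If expression is unrelated to flux, we are making those choices with arbitrary prices.

We should ask whether unequal prices could improve agreement by themselves. They can move the solution, and if the control uses an unrealistic shortcut, an arbitrary penalty may close it. But the same procedure can penalise a correct route and open an unrealistic one. For a dependable gain, the control would have to be so bad that most disturbances helped, or the weights would have to consistently favour the routes that the leaf really uses. We have no reason to assume the first, and your supposition removes the obvious source of the second. A lucky improvement is possible, but it is not the expected result.

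Next we can look at the scoring. Normalising to CO2 uptake removes overall scale, so larger weights cannot help simply by shrinking fluxes. Much of the heavily weighted carbon assimilation flux is also tied to uptake by stoichiometry and will move little. Any difference will come from a limited number of route switches, which may recur at both light levels because the same weights are used.

So we should expect no systematic advantage over the all-ones control, with weighted error most likely similar or somewhat worse at both light levels. Your atlas is effectively one random draw and could land on either side. If we shuffled its expression values among genes and reran the model, its error should look typical of that shuffled distribution.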